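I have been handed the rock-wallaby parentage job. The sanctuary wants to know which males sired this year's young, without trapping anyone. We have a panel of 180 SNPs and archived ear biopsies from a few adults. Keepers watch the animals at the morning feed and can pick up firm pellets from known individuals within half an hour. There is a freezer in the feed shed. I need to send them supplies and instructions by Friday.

What I need is wallaby cells, and those sit on the outside of the pellet. My instinct is to freeze pellets and shave them here, but that could leave well over half the loci uncalled, however fresh they are. The cells should go into lysis buffer before anything is frozen.

So I will send roomy tubes holding 800 µL of CD1, the starting buffer for our PowerFecal Pro kit. Keepers will add one pellet, cap the tube, shake without breaking the pellet, and take it out. I must underline the shaking, because soaking achieves little. The liquid goes straight to −20°C and travels frozen. Within a month, I will put it directly into the kit's first step.

The evidence for this comes from koalas, so I need a pilot first. Replicate pellets from the biopsied adults will let me fix the shaking time and force and check calls against tissue. For each sample I will divide uncalled loci by 180, then look at the worst samples and the pass rate. Any male I discard could be a father.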